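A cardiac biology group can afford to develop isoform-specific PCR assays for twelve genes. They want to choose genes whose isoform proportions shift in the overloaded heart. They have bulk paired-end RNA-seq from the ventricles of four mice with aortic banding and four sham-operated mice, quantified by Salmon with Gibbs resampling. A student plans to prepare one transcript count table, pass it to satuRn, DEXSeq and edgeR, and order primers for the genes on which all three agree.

**Question 1. Will one table serve all three programs?**

No. Reads that fit several isoforms make estimated counts extra variable. Dividing each transcript's counts by its resampling overdispersion corrects for this, which helps edgeR, limma and gene-level DEXSeq. However, satuRn needs raw estimated counts, because division pushes more false hits toward the top of its ranking, just where the primers would be chosen. Adding DRIMSeq would not help, since it makes too many false calls with either table.

**Question 2. How should the twelve genes be chosen?**

Drop the requirement for agreement. With four mice per group, satuRn's recommended empirical P-values will probably detect little, so it would veto real switches. Use diffSplice, which has much more power here while controlling false discoveries.

1. Load edgeR 4.6 and limma 3.64 or later, avoiding the older diffSpliceDGE.
2. Import with `catch <- catchSalmon(paths)`.
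3. Compute `catch$counts / catch$annotation$Overdispersion`.
4. Put the result in a DGEList with a GeneID column, then apply filterByExpr and normLibSizes.
5. Fit glmQLFit with the design `~ surgery`, taking sham as the reference.
6. Run `ds <- diffSplice(fit, coef=2, geneid="GeneID")`.
7. Rank genes with `topSplice(ds, test="simes", number=Inf)`, which favors one standout isoform. Use `test="F"` if several isoforms are expected to change.
8. Take up to twelve genes passing the chosen false discovery rate, and use `test="t"` to identify the transcripts to assay. DEXSeq's transcript tests are too liberal for this even after division.

**Question 3. What should be checked before ordering?**

The advice rests on simulations by the diffSplice developers, and other labs report mixed results. Plot biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should return to the trend, and the prior degrees of freedom should rise. Confirm also that the t-test and F-test P-value histograms are flat except for a peak near zero.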